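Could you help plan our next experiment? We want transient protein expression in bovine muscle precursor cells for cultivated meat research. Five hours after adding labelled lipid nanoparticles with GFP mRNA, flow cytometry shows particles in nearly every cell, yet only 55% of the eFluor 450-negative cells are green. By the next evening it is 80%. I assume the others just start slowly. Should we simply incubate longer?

A particle-positive cell can pass a viability dye and still be damaged. Lipid nanoparticles can create a low-forward-scatter population with ordinary uptake and hardly any expression. If those cells disappear overnight, your percentage rises without any catching up.

Start with your existing files. Exclude debris and doublets, then display the particle-positive, GFP-negative cells on forward versus side scatter, against untreated cells. Look for a separate group shifted left.

Next, repeat both harvests with absolute counts. Stain unfixed cells in calcium-containing binding buffer with propidium iodide (5 µg/mL) and titrated Annexin V. Allow 15–30 minutes at room temperature in darkness, add more buffer, and run without washing. If channels overlap, use matched wells given unlabelled particles with non-fluorescent cargo.

Classify shifted, stain-positive cells as damaged, and report frequency, uptake and expression for both groups. Pursue longer incubation if the nonexpressers are stain-negative members of the main group.

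eFluor 450 can overlook around half the damaged cells, although that evidence comes only from HeLa at one dilution. Comparing stains on your treated bovine cells will show whether yours is trustworthy.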